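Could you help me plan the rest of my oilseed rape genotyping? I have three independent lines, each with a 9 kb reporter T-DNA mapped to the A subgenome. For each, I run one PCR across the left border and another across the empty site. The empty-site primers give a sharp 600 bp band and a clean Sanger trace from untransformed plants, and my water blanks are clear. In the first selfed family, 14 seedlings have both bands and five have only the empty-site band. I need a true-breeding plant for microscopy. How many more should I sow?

Before sowing more, sequence the empty-site band from those 14 seedlings. You may already have your plant.

Untransformed DNA contains a perfect primer match that can outcompete the C-subgenome homeolog. In a homozygote, both A copies are too long to amplify, so the primers may copy the homeolog and give a band of the same size. Neither of your controls tests that condition.

1. Align the A site with its homeolog and any paralogs. Check that the primers' 3' ends sit on distinguishing bases and that the amplicon contains diagnostic differences.
2. Try the right junction as well as the left in all three lines, and record failures.
3. Check each selfed family's counts. With disomic inheritance, a third of carriers should be homozygous. The chance of none among your 14 is (2/3)^14, about 0.3%.
4. Compare each seedling's read with every related copy and with the genomic part of the junction product. This is the deciding step. An A sequence supports hemizygosity, while consistent C bases indicate a probable homozygote.
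5. If any products are off target, redesign with more 3' mismatches to the other copies, moving outward if needed. Suspected homozygotes should lose the band while hemizygous siblings keep it. Save one homozygote as a negative control.
6. If every read is on target and homozygotes remain absent, suspect the insertion, particularly if a junction failed. A lethal deletion or rearrangement is possible, though this would not prove it. Favor your other lines, and do not assume Mendelian ratios for this one.

Finally, self your chosen plant and run the border PCR on about 16 unselected offspring. A homozygote gives no negatives, whereas a normal hemizygote gives at least one 99% of the time. Do not substitute marker resistance, since a second insertion could supply it.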